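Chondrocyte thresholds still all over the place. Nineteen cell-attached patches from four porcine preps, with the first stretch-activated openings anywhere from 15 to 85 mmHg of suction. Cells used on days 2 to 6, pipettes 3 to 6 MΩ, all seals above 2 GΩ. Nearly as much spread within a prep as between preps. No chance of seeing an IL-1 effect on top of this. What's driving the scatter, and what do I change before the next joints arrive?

My best bet is patch geometry, compounded by a noisy readout. Channels respond to tension, which depends on patch radius, and 3 to 6 MΩ allows very different patches. The large spread within preps argues against the animals being the main cause.

First I'll plot the nineteen thresholds against pipette resistance and culture day. More suction at higher resistance would implicate geometry, while a trend with day would implicate culture age.

1. For geometry, I'll use 3 to 3.5 MΩ pipettes with identical polishing and seal with under about 10 mmHg, since hard sealing prestresses the membrane. I'll also zero the pressure before each patch.
2. First openings depend on chance and channel number. I'll switch to 500 ms steps in 10 mmHg increments, 10 seconds apart, and fit P50 where responses saturate. Otherwise I'll compare NPo against pressure.
3. Chondrocytes change phenotype in monolayer, so I'll use days 2 to 3 at one plating density, recording in high potassium to standardize patch voltage.

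I'll split each new prep into vehicle and IL-1 dishes, interleave them blind, aim for eight to ten patches per condition and treat the pig as the replicate.

If the scatter persists, I'll image the patch dome to estimate tension, or use Yoda1 calcium imaging to ask the narrower question of whether IL-1 increases Piezo1 responses.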